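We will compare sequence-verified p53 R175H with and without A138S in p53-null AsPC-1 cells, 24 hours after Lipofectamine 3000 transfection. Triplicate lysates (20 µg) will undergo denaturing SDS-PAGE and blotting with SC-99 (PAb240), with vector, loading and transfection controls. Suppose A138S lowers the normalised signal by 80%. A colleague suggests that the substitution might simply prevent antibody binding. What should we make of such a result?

PAb240 recognises a short linear epitope at about residues 213–217 of p53. Folding governs access to it in the native protein, but SDS denaturation exposes it in both variants. Residue 138 lies some 75 residues away, and the epitope sequence is unchanged, so A138S has no plausible way to cause a fivefold loss of binding on this blot.

With a blank vector lane and comparable loading and transfection, we will read a consistent 80% drop as a real reduction: lysates contain about one fifth as much R175H protein when A138S is present. Whether that reflects faster degradation or reduced synthesis is a question for subsequent work.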